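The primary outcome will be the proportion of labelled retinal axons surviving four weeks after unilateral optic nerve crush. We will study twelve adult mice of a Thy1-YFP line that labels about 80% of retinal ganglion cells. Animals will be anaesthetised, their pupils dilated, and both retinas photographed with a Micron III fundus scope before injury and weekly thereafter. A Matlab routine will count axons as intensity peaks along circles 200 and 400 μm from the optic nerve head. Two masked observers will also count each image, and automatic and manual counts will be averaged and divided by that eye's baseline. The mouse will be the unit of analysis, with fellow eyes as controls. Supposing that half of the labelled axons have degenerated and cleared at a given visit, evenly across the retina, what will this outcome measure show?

The count will track survival only if each intensity peak represents one axon, so we must consider whether neighbouring axons can be resolved. A mouse retina has roughly 50,000 ganglion cells, giving about 40,000 labelled axons in this line. The two circles are about 1.3 and 2.5 mm in circumference, so roughly 30 and 15 labelled axons cross each micrometre. They run in stacked bundles, and the fundus scope resolves several micrometres at best. Each peak will therefore represent a bundle containing many axons.

If half the axons disappear evenly, the bundles will become thinner and dimmer, but nearly all will still produce a peak. The masked observers will see the same bundles as the software, so their agreement will not validate the count. Dividing by baseline or comparing with fellow eyes cannot recover the missing information.

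We should therefore replace the primary outcome with axon counts in optic nerve cross-sections, supported by RBPMS-stained ganglion cell counts in retinal flat mounts. Following individual axons in living mice would require a sparsely labelled line.

As currently designed, the measure will stay near 100% of baseline, perhaps dipping as the faintest bundles drop out, and will greatly overstate the true survival of 50%.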